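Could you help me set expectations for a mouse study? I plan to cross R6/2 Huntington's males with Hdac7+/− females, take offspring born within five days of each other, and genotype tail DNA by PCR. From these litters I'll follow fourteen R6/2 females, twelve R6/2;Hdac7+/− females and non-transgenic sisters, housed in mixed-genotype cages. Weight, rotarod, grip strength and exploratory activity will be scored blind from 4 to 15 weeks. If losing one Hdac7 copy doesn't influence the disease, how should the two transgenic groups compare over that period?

Let's draw the cross first. Each transgenic pup gets the R6/2 transgene from her father and either a normal or a null Hdac7 allele from her mother. The two transgenic groups therefore come from the same parents, and they share sex, age and cages.

What could still separate them? CAG repeat length is the main candidate, because it shifts during paternal transmission and influences severity. But which repeat a sperm carries is independent of which Hdac7 allele the egg carries, so both groups draw from the same distribution. To mimic or hide a meaningful effect, we would need a substantial difference in mean length, probably tens of repeats. Variation among a sire's offspring is usually much smaller, and averaging over twelve and fourteen mice shrinks it further. We would only worry if sires with very different repeats contributed unevenly, which sizing the repeat in the existing tail DNA would reveal.

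We might also wonder whether losing one Hdac7 copy changes weight or movement independently of the disease. The null is lethal when homozygous, but heterozygotes are generally healthy, so a shift large enough to separate the groups is unlikely. The non-transgenic sisters with and without the allele let us check that directly.

So if Hdac7 dosage doesn't influence the disease, we expect the two transgenic groups to follow overlapping trajectories. At 4 weeks both should be close to their non-transgenic sisters. Rotarod performance and exploration should deteriorate from roughly 6 to 8 weeks, with grip weakness and a weight plateau followed by loss becoming evident at roughly 9 to 12 weeks, depending on the colony's repeat length. By 15 weeks both should be markedly impaired, with no consistent difference between them in onset, rate or severity.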